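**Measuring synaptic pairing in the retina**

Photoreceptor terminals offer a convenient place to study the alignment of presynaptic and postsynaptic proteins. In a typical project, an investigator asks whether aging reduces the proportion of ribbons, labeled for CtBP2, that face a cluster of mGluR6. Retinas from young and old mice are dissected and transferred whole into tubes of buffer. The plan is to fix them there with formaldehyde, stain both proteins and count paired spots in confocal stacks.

Fixation can manufacture synaptic pairs when the specimen consists of separate particles. Suspended synaptosomes, for example, clump in formaldehyde, and are better fixed with the crosslinker EGS and checked for aggregates. A whole retina also floats in its tube, but it has never been homogenized. Its terminals remain anchored among their natural neighbors, so conventional formaldehyde fixation is appropriate.

Immerse the tissue in 4% formaldehyde in PBS, taking 15 to 30 minutes as a starting range. Establish the time on spare material, because some synaptic epitopes stain poorly after long fixation, and then hold it constant across ages. Wash thoroughly, block in serum containing Triton X-100, and allow several days in the cold for primary antibodies to penetrate. After washing, secondary labeling and further washes, flatten the retina with radial cuts and mount it.

Image the outer plexiform layer at matched distances from the optic nerve head. Apply a single three-dimensional distance criterion, divide paired ribbons by total ribbons, and summarize the results by animal.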